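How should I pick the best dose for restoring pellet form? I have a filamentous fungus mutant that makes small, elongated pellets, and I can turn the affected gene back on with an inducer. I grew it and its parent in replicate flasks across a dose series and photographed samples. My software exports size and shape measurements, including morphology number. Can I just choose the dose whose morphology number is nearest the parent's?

Best answer: That could miss real rescue. Morphology number is roughly (solidity/aspect ratio)^1.5. Normal hyphae returning in patches roughen the outline, so falling solidity can cancel improving aspect ratio and leave the score flat.

Plot each measurement against dose. Rank doses by their gaps from the matched parent in diameter, aspect ratio and percentage of fungal area in pellets, using flasks as replicates. Before counting lower solidity as deterioration, inspect the edges for healthy outgrowth, damage or bad outlining. Evidence for this explanation is limited, so let your images decide.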